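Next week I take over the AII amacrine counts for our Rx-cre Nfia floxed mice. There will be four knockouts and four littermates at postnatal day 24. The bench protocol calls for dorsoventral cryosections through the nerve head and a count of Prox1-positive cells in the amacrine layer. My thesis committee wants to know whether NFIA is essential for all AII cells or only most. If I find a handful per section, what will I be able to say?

With Prox1 alone, I could say only that most are gone. I expect to lose around four in five overall, but the AII cells left in partly depleted areas of these knockouts still have NFIA, presumably because they never recombined. So NFIA gets its own channel, and I score every survivor for it. Even a negative cell would not settle the question, since AII cells outlast deletion that happens after they form.

The section plane bothers me too. The large NFIA-free areas lie in nasal retina, which that cut never reaches. That is one colony's pattern, so I want to see it in our mice. I will notch the nasal edge, double-stain left retinas as wholemounts, and calculate knockout over control density of NFIA-positive AII cells for nasal, dorsal and ventral fields.

Should the last two be higher, I will try tallying nasal retina by itself against nasal control fields, choosing locations in the NFIA channel before I look at Prox1. The right eyes will stay marked and uncut until those ratios tell me which way to section them.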